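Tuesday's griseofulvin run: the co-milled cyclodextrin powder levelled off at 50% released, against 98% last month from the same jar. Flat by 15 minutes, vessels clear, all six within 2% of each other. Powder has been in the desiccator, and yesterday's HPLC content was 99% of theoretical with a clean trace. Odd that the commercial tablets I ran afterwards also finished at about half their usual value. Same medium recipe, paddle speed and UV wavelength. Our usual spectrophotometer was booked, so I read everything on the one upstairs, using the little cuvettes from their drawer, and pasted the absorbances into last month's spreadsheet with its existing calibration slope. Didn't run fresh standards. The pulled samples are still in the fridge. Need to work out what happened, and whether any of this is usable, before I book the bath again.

My best bet is that the little cuvettes have a 5 mm path and my slope was for 10 mm. The tablets halving too, plus the good HPLC content, points to the measurement.

I'll check the cuvettes, then read one retained sample in both types on one instrument, warming and mixing it first to redissolve any crystals. A twofold difference settles it. If they agree, I'll check the spreadsheet's dilution factor and compare instruments with a fresh standard. Small cells can also misread if underfilled or at the wrong beam height.

The run is very likely usable. I'll reread everything against fresh standards in medium, using matching quartz cuvettes, or fall back on HPLC. No need to book the bath yet, and path length goes into the spreadsheet.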